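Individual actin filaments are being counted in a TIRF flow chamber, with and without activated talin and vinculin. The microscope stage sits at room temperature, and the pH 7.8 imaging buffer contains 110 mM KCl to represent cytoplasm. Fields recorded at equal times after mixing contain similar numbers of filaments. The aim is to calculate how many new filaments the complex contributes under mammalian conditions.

Reporting zero could mistake a buffer effect for an inability to nucleate. Early counts per field follow N ≈ (J₀ + J)t, where J₀ is the spontaneous nucleation rate, J is the complex's contribution and t is time. Thus J ≈ (N − N₀)/t, with N₀ counted for actin alone. Salt lowers J by screening binding, while warming and lowering pH together can restore it. Subtraction cannot remove that dependence, so collect both counts at 37 °C, pH 7.0 and 100 mM KCl, above which activity is unestablished. Confirm that J is positive at 25 mM KCl, pH 7.8 and 20 °C before trusting any zero.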